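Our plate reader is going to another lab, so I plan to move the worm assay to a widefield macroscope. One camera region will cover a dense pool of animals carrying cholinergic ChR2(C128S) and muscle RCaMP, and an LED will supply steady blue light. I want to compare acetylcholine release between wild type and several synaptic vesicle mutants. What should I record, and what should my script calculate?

Pooled muscle calcium can peak normally despite severely defective vesicle loading or priming, with the defect appearing as an earlier decline. My camera will be summing the same population signal, so maximum brightness is not enough.

I will record throughout 120 seconds of stimulation. The script will subtract baseline and blue-light offset, then return both the raw peak and ΔF(t)/ΔF(peak). Since some priming mutants never decline early, matching curves will not prove normal release. My first job is to confirm that *unc-17(e113)* separates reproducibly from wild-type scatter on the macroscope.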